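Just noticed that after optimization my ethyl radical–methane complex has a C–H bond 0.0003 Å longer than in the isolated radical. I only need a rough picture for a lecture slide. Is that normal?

Yes, that's entirely normal. A change of 0.0003 Å is about 0.03% of a C–H bond length, and is comparable to the precision of a geometry optimization with default convergence settings. A weak contact with methane can also shift a bond by about that much, so it could be a tiny real effect or numerical noise. Neither would change your picture, and there's no need to rerun anything.

For the slide, round bond lengths to two decimal places and describe the two molecules as essentially unchanged by forming a weak complex, held together mainly by dispersion. The distance between them is the more useful number to label.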